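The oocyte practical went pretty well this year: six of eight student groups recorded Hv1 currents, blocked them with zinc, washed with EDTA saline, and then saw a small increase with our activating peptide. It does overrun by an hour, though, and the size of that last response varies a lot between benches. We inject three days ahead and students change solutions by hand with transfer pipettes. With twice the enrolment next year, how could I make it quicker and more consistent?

I'd change the order to baseline, peptide, then zinc, and drop the EDTA wash. The peptide response currently sits on top of recovery from zinc, so differences in washing probably explain much of the variation. EDTA alone can also shift Hv1 activation negative, leaving an activator less room to act, though this varies with cell type and may not hold in oocytes. Finishing with 100 µM zinc still identifies the current and removes the slowest step.

Try this on a few oocytes beforehand, with and without EDTA, alongside a vehicle control. A larger response without EDTA suggests it was masking the peptide. If the increase disappears, it was probably continued zinc removal or the EDTA itself, and zinc block with EDTA recovery would make the better practical.

For class, provide premeasured solutions in the same well-buffered, chelator-free saline at matched pH, with one pipette per tube. Have everyone use the same exchange, such as five chamber volumes, and a fixed peptide incubation. Replace full voltage families with one test pulse every 20 to 30 seconds, starting with three stable baseline responses. Choose a voltage near the foot of the activation curve, where a gating shift shows best and small currents disturb internal pH least. Students can then pool their percentage changes.

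Keep the three-day injection schedule, but use one RNA batch, inject about twice the oocytes you need, and check expression the day before. With double the enrolment, having electrodes filled and rigs checked before students arrive will save more time. Keep example traces ready for groups with no recording after 20 minutes.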